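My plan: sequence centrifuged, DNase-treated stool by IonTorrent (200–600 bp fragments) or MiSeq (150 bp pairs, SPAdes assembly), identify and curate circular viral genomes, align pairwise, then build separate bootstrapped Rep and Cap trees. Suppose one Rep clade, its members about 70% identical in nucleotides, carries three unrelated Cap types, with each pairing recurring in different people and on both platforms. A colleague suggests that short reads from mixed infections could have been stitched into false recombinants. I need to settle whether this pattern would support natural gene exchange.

Assemblers join reads through identical or nearly identical overlaps, typically dozens of bases long. Rep genes at 70% identity differ roughly every third base, so they normally assemble separately even in mixed infections. A conserved stretch, such as the origin stem-loop, could permit an occasional false join, but the same mistakes would have to recur in different people and on both platforms, including in IonTorrent reads long enough to span such a stretch. That is not a plausible source of this pattern.

Related Reps reproducibly paired with three unrelated Caps would therefore support natural gene exchange. I will report it as such, showing the Rep clade's bootstrap support and each pairing's independent recoveries.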